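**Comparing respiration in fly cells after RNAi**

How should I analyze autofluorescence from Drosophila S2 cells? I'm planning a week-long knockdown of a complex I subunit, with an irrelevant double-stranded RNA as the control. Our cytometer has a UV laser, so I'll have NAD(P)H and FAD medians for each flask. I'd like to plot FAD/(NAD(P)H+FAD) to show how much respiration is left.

**Best answer:** Find out which way the ratio moves before using it as a scale. A sudden respiratory block typically lowers it, but in some activated mouse lymphocytes a chronic mitochondrial defect can leave NAD(P)H low and the ratio high. Not every lab gets the same result, so treat that as a reason to test your fly cells.

Grow knockdown and control cells to the same density and growth state. Equilibrate them at their normal temperature in sugar-free assay medium, with separate aliquots containing 10 mM glucose. Record both signals from live cells of similar scatter, then reread the sugar-free tubes after oligomycin, trying 10 µM first.

If control NAD(P)H doesn't climb, look at dose, growth state and viability before interpreting the knockdown. If only the controls respond and the knockdown starts at a higher ratio, suspect reduced respiration despite that high value. If both respond, don't diagnose a defect from the ratios, and don't assume an inversion if the knockdown starts no higher.

Plot both channels with their oligomycin responses, and measure oxygen consumption to say how much respiration remains.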